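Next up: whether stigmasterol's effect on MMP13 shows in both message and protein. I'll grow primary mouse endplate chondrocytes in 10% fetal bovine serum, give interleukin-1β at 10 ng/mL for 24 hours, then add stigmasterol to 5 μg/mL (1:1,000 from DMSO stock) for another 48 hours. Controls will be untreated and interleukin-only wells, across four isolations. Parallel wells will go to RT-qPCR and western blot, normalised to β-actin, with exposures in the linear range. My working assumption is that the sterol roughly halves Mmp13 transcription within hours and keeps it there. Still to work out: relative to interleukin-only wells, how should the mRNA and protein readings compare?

RT-qPCR measures the transcript pool at harvest. When transcription falls, that pool approaches its new level over a few mRNA half-lives, and for a half-life of hours, 48 hours is enough to get most or all of the way there. Protein follows with a further lag, set by how quickly existing molecules leave the sample. MMP13 is secreted, so the pool in a cell lysate is largely recent product on its way out and should follow the message closely. Conditioned medium would instead reflect accumulation since the last medium change, but my actin-normalised blot will be on lysate.

The sterol wells also get DMSO, which the interleukin-only wells lack. Could that mimic or hide a twofold drop? A 1:1,000 dilution gives 0.1%, which chondrocytes generally tolerate well. DMSO can dampen inflammatory signalling, but substantial effects usually need concentrations nearer 1% or above. Against strong induction by 10 ng/mL interleukin-1β, any solvent effect should be small beside a halving. Matching the DMSO in the comparison wells is easy and tidy, but it doesn't alter the prediction.

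If my assumption holds, normalised Mmp13 mRNA should be about 0.5 times the interleukin-only value, a ΔΔCt of roughly +1 cycle. The normalised MMP13 band should also be about half as strong, perhaps slightly more than half if some older protein remains associated with the cell layer. Untreated wells should be low in both assays, with the sterol wells probably still above them. I'll calculate ratios within each of the four isolations and expect more scatter from densitometry than from qPCR. Message and protein should fall together, each to roughly half.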